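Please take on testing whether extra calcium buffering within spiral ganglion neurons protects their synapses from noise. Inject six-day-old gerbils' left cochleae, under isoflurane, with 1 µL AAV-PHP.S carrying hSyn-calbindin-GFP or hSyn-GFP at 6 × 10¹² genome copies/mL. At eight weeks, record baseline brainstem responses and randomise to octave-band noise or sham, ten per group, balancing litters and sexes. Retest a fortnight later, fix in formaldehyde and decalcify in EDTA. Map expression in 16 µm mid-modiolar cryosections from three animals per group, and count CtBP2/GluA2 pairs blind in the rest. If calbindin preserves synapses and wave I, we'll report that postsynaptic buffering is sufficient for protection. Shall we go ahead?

The proposed conclusion requires the extra calbindin to act in spiral ganglion neurons rather than elsewhere in the circuit. AAV-PHP.S was selected in mice, and its preference for peripheral neurons after systemic delivery need not hold in a neonatal gerbil's cochlea. The hSyn promoter favours neurons generally and does not guarantee silence in hair cells at high local doses.

Poor ganglion transduction would be caught by the cryosections, although only after the whole experiment. Unwanted expression is more likely to mislead. Calbindin in inner hair cells could alter glutamate release, while expression in olivocochlear neurons, reached through their terminals or by leakage along the cochlear aqueduct, could alter efferent protection. Either might preserve synapses and wave I without postsynaptic buffering. Mid-modiolar sections sample few inner hair cells, cannot readily distinguish lateral efferent terminals from labelled afferents, and omit the efferent cell bodies in the brainstem.

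Other concerns carry less weight. Injection damage and GFP burden are shared by the control vector, while baseline responses and sham groups would expose effects of calbindin on normal hearing. Episomal vector should persist in these non-dividing neurons. A fortnight allows temporary threshold shifts largely to resolve, and formaldehyde followed by EDTA is compatible with synaptic staining when fixation is brief.

The main risk is thus attributing protection to the wrong cell, which is plausible enough to check, though far from certain. Go ahead with one precaution: first inject a few pups with the calbindin vector and map expression at eight weeks in ganglion sections, hair-cell-labelled whole mounts and brainstem sections stained for cholinergic olivocochlear neurons. Substantial ganglion expression at the frequencies at risk, with negligible hair-cell and efferent expression, would justify the main study and its proposed interpretation. Otherwise, any protection could be attributed only to calbindin delivery, with its site of action unresolved.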